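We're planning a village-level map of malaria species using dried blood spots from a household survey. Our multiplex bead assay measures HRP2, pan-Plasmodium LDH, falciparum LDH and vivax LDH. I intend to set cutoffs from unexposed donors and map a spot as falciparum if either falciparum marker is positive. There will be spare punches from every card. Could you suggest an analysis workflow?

The word "either" matters here, because it lets falciparum LDH assign a species without HRP2. On the Bioline P.f/P.f/P.v rapid test, some malariae and ovale infections trigger just the falciparum LDH line, although laboratories' findings are mixed. Whether your beads do likewise, particularly at household-survey densities, is an open question that deserves a check.

1. Flag spots positive for falciparum LDH but negative for HRP2, and leave their species blank for now, however high the signal.
2. Run four-species PCR on their spare punches. Spend your money here first, as this separates other species from falciparum that lacks detectable HRP2.
3. Assay about ten spots with PCR-confirmed malariae or ovale alone, selected independently of antigen results. Verify that falciparum and uninfected controls behave properly. Even if none of the ten reacts, a rate approaching 30% remains possible.
4. Refer current infections for prompt treatment covering falciparum.

Put flagged spots on the falciparum layer when PCR supports it, and display those still unidentified on a layer of their own.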